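Blue fluorescence is meant to map resilin, the rubbery protein in jumping insects' springs. In thick specimens, however, the surrounding cuticle also glows blue under a confocal microscope, so counting blue regions tends to overestimate the protein.

Microbiologists similarly estimate dipicolinic acid by boiling spores and measuring ultraviolet absorbance. Mutants with almost none can still read high, because unidentified material absorbs there too, hiding a severe defect. Both methods credit one substance with everything that affects a wavelength.

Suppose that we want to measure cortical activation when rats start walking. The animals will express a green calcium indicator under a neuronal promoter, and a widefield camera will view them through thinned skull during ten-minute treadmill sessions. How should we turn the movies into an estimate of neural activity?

The indicator shares its wavelengths with blood, our counterpart of the cuticle and unknown absorber. Blood, though, fluctuates with behaviour, so one fixed blank won't serve. In mice with cleared skulls, running onset can cause quick brightening, possibly from vessel constriction, then slow dimming, without any calcium indicator. In rats, inflated activation is a suspicion to test.

Image rats expressing calcium-insensitive GFP, matching promoter, skull preparation and walking speed. Process both groups identically, including any 405 nm correction, which cannot be presumed sufficient. Accept only responses clearly exceeding the control. Consider glass windows too, but retain the GFP group: in mice, glass largely removes the fast artifact and leaves the slow one.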